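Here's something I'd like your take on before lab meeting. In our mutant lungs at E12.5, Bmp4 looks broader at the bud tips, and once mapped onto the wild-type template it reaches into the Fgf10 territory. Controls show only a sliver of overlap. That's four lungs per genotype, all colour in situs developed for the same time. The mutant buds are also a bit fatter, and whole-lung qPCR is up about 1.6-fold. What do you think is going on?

My best bet is that fatter buds and the mapping explain much of the overlap, possibly on top of a real rise in Bmp4. At this stage, tip Bmp4 is mainly epithelial and Fgf10 is mesenchymal, and warping cannot reliably separate touching layers. If registration doesn't fully shrink a fat bud onto the template, its epithelium lands in wild-type mesenchyme. Stronger expression also looks broader after equal colour development. If your landmarks are on the tip epithelium, dark stain may also hide them by blocking autofluorescence, letting Bmp4 map into the mesenchyme.

The 1.6-fold increase could mean more transcript per cell or simply proportionally more distal epithelium. There is a plausible biological story too, since increased FGF10 signalling can both swell buds and induce Bmp4, and Fgf10 itself may have shifted in the mutant.

Before lab meeting, check the anatomy channel for holes at the stained tips. Overlap beside those is suspect, and lighter staining or fluorescent tyramide detection may reduce it next time. Where the anatomy is intact, apply each lung's existing transform to its epithelial outline. If that spills into the Fgf10 territory along with Bmp4, redo the registration using epithelial boundaries. Also measure domain size relative to bud size in the unwarped scans at several thresholds, treating each lung as one replicate.

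The deciding experiment is two-colour HCR or RNAscope for Bmp4 and Fgf10 with E-cadherin staining, in three or four lungs per genotype. Adjacent sections with your current probes are a cheaper fallback, and Etv5 or Spry2 would test for increased FGF signalling. For now, I'd present fatter buds and more Bmp4 in whole lung, with the overlap still unconfirmed.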